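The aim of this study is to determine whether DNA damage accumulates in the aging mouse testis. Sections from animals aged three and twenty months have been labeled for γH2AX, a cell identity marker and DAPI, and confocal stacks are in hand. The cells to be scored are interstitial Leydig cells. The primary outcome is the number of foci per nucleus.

Foci arise when H2AX is phosphorylated around DNA breaks and bound by the antibody. In spermatids, that antibody might also label the acrosome beside the nucleus, an unconfirmed possibility on which labs differ and which calls for a co-stain check when those cells are scored. Leydig cells have no acrosome and lie outside the tubules, so masking is unnecessary here.

We will therefore count foci across each entire DAPI-defined nucleus, blind to age and with a fixed threshold. We will average counts within each mouse and compare ages using animals as replicates.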